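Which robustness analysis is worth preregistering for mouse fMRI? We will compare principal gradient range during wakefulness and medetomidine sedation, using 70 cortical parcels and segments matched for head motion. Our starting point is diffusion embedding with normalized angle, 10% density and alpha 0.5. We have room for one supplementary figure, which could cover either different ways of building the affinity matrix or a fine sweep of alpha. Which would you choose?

Best answer: Awake mice move more, which would normally be my first question, but you are matching for motion. The important feature is that your options act at different stages, one where information is discarded and one afterwards. Adjusting a later stage cannot bring back what an earlier one deleted, so results may look stable simply because they all share the same loss.

Building your matrix cuts each parcel down to seven connections and packs the similarities into a narrow band. Alpha only reweights what remains. In similarly coarse macaque data, your starting settings can fail to register anaesthetic contraction, probably because of this reduced contrast, although that account is untested. If mice are the same, the sweep could give you a row of null results and persuade you that sedation reliably does nothing.

Spend the figure on kernel and density, and take large steps. In macaques, cosine or 50–90% density can bring out effects missed by the defaults, while alpha changes little. That rests on few animals, so treat your figure as the check on whether it carries over to mice.

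Preregister cosine at 10% with alpha 0.5 as the main analysis. Add normalized angle at 10%, 50% and 90%, remembering that BrainSpace wants these as sparsity 0.9, 0.5 and 0.1. Should any affinity graph be disconnected, move all scans to a higher density. Plot the standardized awake-versus-sedated effect for every variant. If the defaults are masking a contraction, the alternatives should agree on its direction and show it more clearly.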